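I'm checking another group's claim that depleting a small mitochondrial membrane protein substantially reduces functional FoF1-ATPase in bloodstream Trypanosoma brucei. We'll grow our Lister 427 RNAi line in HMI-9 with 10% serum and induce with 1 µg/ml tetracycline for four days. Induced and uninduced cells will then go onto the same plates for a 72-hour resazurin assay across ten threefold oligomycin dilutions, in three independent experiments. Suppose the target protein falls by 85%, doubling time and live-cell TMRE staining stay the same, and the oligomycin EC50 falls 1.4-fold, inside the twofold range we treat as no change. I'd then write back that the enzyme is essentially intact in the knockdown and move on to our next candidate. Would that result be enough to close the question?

The result would be convincing only if a large loss of enzyme had to show up in one of these readouts. Bloodstream cells run the enzyme in reverse to maintain membrane potential, so its loss could lower TMRE staining and slow growth. Both, however, can stay normal as long as the remaining capacity meets demand, and you don't know how much is spare. The 85% depletion doesn't help, since the residual protein might support anything from a small fraction of the complexes to nearly all of them.

Could complexes that fail to assemble release F1 that sustains the potential alone? That route generally needs a compensating mutation, which there is no reason to suspect in your line. Serum and plastic will take up some oligomycin, but equally for both cultures, so the ratio should survive.

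That leaves the EC50 carrying the argument. If killing simply follows occupancy of the enzyme, fewer complexes should sensitise the cells, and a 1.4-fold shift does count against a severe loss. But you haven't calibrated that relationship, and oligomycin acting elsewhere at these doses could compress the shift. Even under simple proportionality, your twofold window would accept losing almost half the enzyme. The cells also spend three more days on the plates, where the protein could recover unless tetracycline is maintained. Keeping it there would still leave you measuring viability when the claim concerns enzyme capacity.

So I'm confident this would not close the question, although the enzyme may well be intact. Before writing back, measure ATP-driven, oligomycin-sensitive polarisation in digitonin-permeabilised day-four cells with safranin O, comparing initial rates against uninduced cells. Include a dilution series of the uninduced cells to show that the assay would detect a halving of activity. If the rate is preserved, you can dispute their claim and move on.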